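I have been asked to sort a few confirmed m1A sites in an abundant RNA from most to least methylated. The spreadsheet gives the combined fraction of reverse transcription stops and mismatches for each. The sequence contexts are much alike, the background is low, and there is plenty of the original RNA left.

Sorting this column would mix up methylation with detectability. Reverse transcriptase sometimes reads m1A as ordinary A, and similar contexts need not share that rate, so my weakest site could be the most methylated. I will report unranked lower bounds, assuming even cDNA recovery. To rank them, I need single-site fragments from the remaining RNA, measured by nucleoside LC-MS with an isotope-labelled standard. Occupancy is then m1A/A times adenosines per fragment. Short matching oligonucleotides may behave differently and cannot substitute. Evidence for the bias is limited, but comparing signal/occupancy across sites will test it here.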